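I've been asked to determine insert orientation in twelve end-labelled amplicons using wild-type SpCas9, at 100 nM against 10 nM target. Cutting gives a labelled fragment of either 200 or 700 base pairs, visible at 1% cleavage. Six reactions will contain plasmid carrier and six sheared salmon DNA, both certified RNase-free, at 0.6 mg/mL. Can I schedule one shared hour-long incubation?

Guide degradation is the obvious worry, but both carriers are free of RNase. More interesting is that different bystanders will draw on the same ration of enzyme, and a greedier one leaves less for the real substrate. Similarly, a mutant of the immune sensor RIG-I recovers little stimulatory RNA from infected cells, probably because host RNA occupies it.

Here, sheared genomic DNA can suppress Cas9 far more than an equal mass of plasmid, so those six reactions may level off near a fifth cut. Ranking the amplicons by band intensity would mislead me.

But I'm reading band position. A fifth is well above my detection limit, and a shortage of enzyme cannot turn a 200-base-pair fragment into a 700. I'll incubate all twelve together, keep their carriers, and call orientation from one gel.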